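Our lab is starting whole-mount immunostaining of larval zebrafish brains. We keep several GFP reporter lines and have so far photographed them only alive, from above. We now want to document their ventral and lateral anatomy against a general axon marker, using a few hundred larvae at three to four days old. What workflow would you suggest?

Plan to isolate the brains in batches, starting with trichloroacetic acid (TCA) as your fixative. Eyes, jaw and gills cover the surfaces you want, and cutting them away after conventional paraformaldehyde fixation takes about a working day per hundred fish.

Prepare PBST as PBS with 1% Triton X-100. Give anesthetized larvae several hours at room temperature in PBST containing 2% TCA, and wash well. Next, rock them for 10–20 minutes in PBS containing 1 mg/mL collagenase. Watch throughout, and wash the enzyme out with PBST as soon as they loosen, or when 20 minutes are up. A gentle swirl in a dish separates eyes and bodies from whole brains.

Block the brains and label them with anti-GFP and anti-acetylated tubulin, each starting at 1:1,000. Both give good staining, but do not rely on GFP's own fluorescence. Expect indistinct bright-field images, and validate other antibodies against paraformaldehyde-fixed material because TCA harms certain antigens.

There are no firm yield figures, so count the brains recovered from one small tube before committing every line.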